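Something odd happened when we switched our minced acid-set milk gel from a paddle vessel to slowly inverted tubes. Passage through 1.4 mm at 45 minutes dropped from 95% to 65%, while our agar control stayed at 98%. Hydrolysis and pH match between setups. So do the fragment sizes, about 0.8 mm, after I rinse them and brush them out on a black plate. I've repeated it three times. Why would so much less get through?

My best bet is that the fragments are sticking together in loose clumps, which the sieve holds back whole. Acid milk gel is soft and cohesive, and a paddle keeps separating pieces that slow inversion lets settle and join. Agar barely sticks to itself, so it passes either way. Rinsing and brushing would break up the clumps, leaving the 0.8 mm pieces you measure, with hydrolysis little changed.

I'd consider these causes, in order:

1. Clumps form in the tubes. If so, add a short, fixed dispersal step before sieving, or invert faster with enough headspace to keep the pieces moving.
2. Fragments mat together on the sieve. Emptying a tube can drop the settled solids onto one spot, where they block the openings. Pour gradually over a larger, prewetted sieve and use a minimal, fixed rinse.
3. Gel sticks to the tube walls and cap. This matters if you calculate passage from what you collect underneath. Rinse the tubes onto the sieve and check that retained and passed solids add up across both setups.

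To tell them apart, run three matched tubes. Pour the first gently into a wide dish and photograph it straight away in its own fluid, without diluting, rinsing or brushing. Tilt the dish to see which pieces move together, and measure each clump as one object. Do the same with a paddle sample, and with agar to gauge chance overlap. Lumps above 1.4 mm only in the milk gel tube, which brush out into small fragments, point to the first cause. Sieve the second tube as usual, and give the third about 30 seconds of paddle stirring before sieving it identically. If passage returns towards 95%, the retention is reversible sticking. If you see no lumps and gradual pouring alone restores passage, it's matting.

Should neither help, image the retained material itself, before and after rinsing, since a few large pieces can carry much of the mass without shifting a number median.

If you want fragment breakdown, use the dispersal step in both setups, or return to the paddle. If you're modelling gastric emptying, report passage both before and after dispersal, because the clumping may be a meaningful result, though it partly reflects how you mix.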